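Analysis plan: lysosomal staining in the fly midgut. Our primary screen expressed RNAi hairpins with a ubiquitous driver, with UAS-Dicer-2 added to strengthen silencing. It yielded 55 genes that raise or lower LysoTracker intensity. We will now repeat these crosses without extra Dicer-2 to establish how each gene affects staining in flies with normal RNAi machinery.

Every gene will be tested for change in both directions, with reversal declared in advance as its own outcome. Scoring only agreement with the screen would file a strong opposite effect under failed replication. We expect many effects to shrink, but a few may flip, because extra Dicer-2 can change both the depth of silencing and the tissues where it is effective. This expectation rests on limited worm evidence, so we assume no rate for flies.

Both backgrounds will be stained together at matched ages. Each effect will be log2(knockdown intensity / same-background control intensity). Genes will be reported as retained, weakened, unresolved or reversed, with reversal requiring confidence intervals on opposite sides of zero and confirmation in fresh crosses.

For reversed genes, we will check for gut damage and then use a weaker hairpin with Dicer-2 present. Recovering the direction seen without extra Dicer-2 would implicate depth. Otherwise, we will compare gut and neuronal drivers. These genes will receive a regulatory label only after a mutant or rescue test.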